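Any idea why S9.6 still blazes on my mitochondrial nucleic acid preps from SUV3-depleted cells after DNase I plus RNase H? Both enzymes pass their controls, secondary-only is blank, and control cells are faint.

It is almost certainly double-stranded RNA. Both strands of mtDNA are transcribed, and SUV3 works with PNPase to degrade the antisense RNA, so depleting it lets long duplexes accumulate. S9.6 cross-reacts with dsRNA, and neither DNase I nor RNase H removes it, which also explains why your control cells are faint.

To check, I would split one prep into equal portions of about 200 to 500 ng, give them all your usual DNase I and RNase H treatment, and compare the following:

1. Mock-treat one portion in RNase III buffer as your reference.

2. Digest another with RNase III for 30 to 60 minutes at 37 °C in the supplier's buffer. Loss of signal identifies dsRNA.

3. Digest a third with RNase T1, which cuts single-stranded RNA. Long duplexes should survive, so a substantial drop points to a contribution from folded single strands, such as mitochondrial rRNA.

Clean up the digests before spotting, and probe a duplicate membrane with the dsRNA antibody J2. I would expect it to be bright in the depleted samples and to fade with RNase III. Include annealed sense and antisense transcripts to show that the enzyme works, and a synthetic hybrid to show that it spares hybrids under your conditions.

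If RNase III only partly clears the signal, use more enzyme or less input, since the dsRNA load may be large. Should that fail, RNase A in low salt digests duplex RNA too and will tell you whether the remainder is RNA at all, although it also destroys hybrids. Signal surviving even that suggests carried-over protein, so treat with proteinase K and re-extract.

SUV3 loss may raise real hybrids as well, hidden beneath this signal. To measure them, omit DNase I, pretreat with RNases III and T1, and count only what RNase H then removes. Normalise to mtDNA by qPCR, because depletion can change copy number, and confirm any increase by DRIP-qPCR on the same pretreated material.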